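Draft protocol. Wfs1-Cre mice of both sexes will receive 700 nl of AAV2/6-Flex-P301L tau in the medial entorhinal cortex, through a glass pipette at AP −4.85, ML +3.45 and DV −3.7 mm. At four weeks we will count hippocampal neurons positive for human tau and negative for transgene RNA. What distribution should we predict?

Comments. Stray vector could express in CA1, which also has Wfs1, but the RNA criterion covers that. The prediction, however, hangs on one genetic label, and such labels can capture different cells in different locations. The G42 mouse line marks fast-spiking neurons in neocortex but slower ones in piriform cortex.

Similarly, ventral Wfs1 neurons may include dentate-projecting cells, though this is unproven. Borrowing the dorsal expectation would overpredict CA1 tau and make a sound Cre line look faulty.

With this driver, depth helps determine the destination. DV −3.3 gives CA1-selective spread, while the drafted −3.7 gives dentate spread with weaker CA1 labelling. No sharp boundary is known.

1. Pilot both depths with a Cre-dependent reporter, co-staining for Wfs1 and reelin.
2. Check whether axons end in CA1 stratum lacunosum or the dentate molecular layer.
3. Use −3.3 if CA1 is the goal.
4. Classify placements blind to outcome, and report both subfields separately for each depth.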